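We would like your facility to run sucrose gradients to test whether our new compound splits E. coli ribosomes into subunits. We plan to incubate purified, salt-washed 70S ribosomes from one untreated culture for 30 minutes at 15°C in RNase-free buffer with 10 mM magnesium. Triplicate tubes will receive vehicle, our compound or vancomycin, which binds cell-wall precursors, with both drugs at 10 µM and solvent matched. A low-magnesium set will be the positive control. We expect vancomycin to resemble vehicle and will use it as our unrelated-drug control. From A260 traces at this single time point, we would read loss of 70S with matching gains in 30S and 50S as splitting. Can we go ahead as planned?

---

The comparison depends on whether anything except your compound could shift the peaks, so I'll start with vancomycin. In living cells, blocking wall synthesis could alter ribosome profiles indirectly through stress and growth arrest. Here the ribosomes are purified from one untreated culture, so that route is gone. Could it act directly? Vancomycin carries a modest positive charge and can associate with itself, but I would not expect meaningful RNA binding or aggregation at 10 µM against 10 mM magnesium. It should resemble vehicle.

What else arrives with your compound? The solvent is matched. It might chelate magnesium, but magnesium is in thousandfold excess, so even tight binding would barely change it. It might absorb at 260 nm, but free compound should stay near the top of the gradient, well away from the subunits. Precipitation or degradation could remove 70S, although neither would readily give matching gains in intact 30S and 50S peaks, which you already require.

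Next I wonder about the ribosomes themselves. Salt washing removes most associated factors, so a compound that needs one of them could be missed. Likewise, a slow effect might not show after 30 minutes at 15°C. Those points limit a negative result to these conditions, but they do not undermine a test of direct splitting. A single time point is enough because you are not asking for a rate.

Finally, centrifugation pressure can pull some 70S particles apart, and the preparation may already contain free subunits. Both backgrounds also appear in the vehicle tubes, so a reproducible excess with your compound would still mean that it weakens subunit association. The low-magnesium set shows whether this preparation can dissociate and whether our gradients resolve the products.

None of these gives me a credible reason to change the design, and I am confident it answers your question. Go ahead as planned, and read loss of 70S with matching subunit gains, relative to vehicle, as splitting.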